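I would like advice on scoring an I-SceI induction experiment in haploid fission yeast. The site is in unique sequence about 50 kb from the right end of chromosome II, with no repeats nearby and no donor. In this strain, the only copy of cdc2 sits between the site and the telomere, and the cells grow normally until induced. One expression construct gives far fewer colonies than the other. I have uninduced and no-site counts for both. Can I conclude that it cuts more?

Colony counts fall when repeated cutting costs cells DNA that they need. Near a dispensable end, that link can break, because cells drop the tip and rebuild an end by recombination at a repeat farther inward. Your tip carries the only copy of cdc2, which is essential, so cells cannot survive by discarding it. Score the experiment as usual. Divide induced by uninduced colony-forming units for each construct, and normalize to its no-site ratio. If the difference holds across replicates, the construct with lower survival is cutting more.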